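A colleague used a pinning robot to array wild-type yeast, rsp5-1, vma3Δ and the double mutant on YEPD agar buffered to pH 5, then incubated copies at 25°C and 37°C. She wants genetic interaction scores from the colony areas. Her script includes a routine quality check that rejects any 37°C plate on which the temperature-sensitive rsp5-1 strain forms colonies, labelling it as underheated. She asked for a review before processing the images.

This check would throw away good plates. YEPD buffered to pH 5 suppresses rsp5-1, so colonies are expected at a true 37°C. The strain that should barely grow there is rsp5-1 vma3Δ.

Move the heating check to unbuffered YEPD, pinning rsp5-1 and wild type at both temperatures. Suspect the incubator or strain if the mutant also grows there at 37°C. On each buffered plate, divide colony areas by the wild-type area and compare the double mutant with the product of the singles. Growth of rsp5-1 is what makes an additional defect measurable.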